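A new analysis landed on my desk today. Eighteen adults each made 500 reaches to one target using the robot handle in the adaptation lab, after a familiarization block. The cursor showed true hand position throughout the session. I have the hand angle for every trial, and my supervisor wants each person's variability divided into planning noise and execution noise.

The natural first choice is a state-space model with constant planning and execution variances, fitted by Kalman likelihood. Is there any reason to distrust it here? It can mislead when a perturbation drives a large fast adaptive state, because planning noise appears to grow with that state and gets counted as execution noise. But these people always saw their true hand position. With nothing to compensate for, the fast state stays near zero, so a scaling term would contribute almost nothing. I'll keep the variances constant.

For hand angle y relative to each person's mean, I'll use:

```
y = x + v, Var(v) = σ²
x_next = ax − by + w, Var(w) = s²
```

Here a is retention and b is error sensitivity. One state should do, since these data offer little for separating two rates. I'll maximize the likelihood per person, allowing for v reaching the state through feedback and skipping the measurement update on missing trials. Then I'll inspect the innovations for leftover correlation, simulate and refit for intervals, and send my supervisor σ² and s².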